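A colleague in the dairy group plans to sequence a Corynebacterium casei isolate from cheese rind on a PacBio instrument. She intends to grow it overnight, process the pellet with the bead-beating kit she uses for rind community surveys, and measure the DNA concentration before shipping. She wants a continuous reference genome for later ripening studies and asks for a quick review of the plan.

The lysis step deserves a change. Beads can leave fragments shorter than about 10 kb, and a concentration reading won't reveal that damage.

I would start from a recipe that delivers single-scaffold PacBio assembly in a relative, C. glutamicum BRC-JBEI 1.1.2 grown in LB. It contains Zymolyase, an odd choice for a bacterium without yeast glucan, but the mixture as a whole works there. Its transfer to C. casei is unproven, so she should try one culture first.

She should collect the cells from 25 ml of saturated culture and add 2 ml of buffer containing SDS (2% w/v), Triton X-100 and Tween-80 (2% v/v each), DTT (5 mM), NaCl (250 mM), EDTA (2 mM) and RNase A (1 mg/ml), plus 30 units of Zymolyase 100T. The tube needs 30 minutes at 50°C and 3 hours at 37°C with occasional mixing, followed by phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation.

If fluorometry shows enough DNA and a gel puts it near 20 kb, she should ship that preparation.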